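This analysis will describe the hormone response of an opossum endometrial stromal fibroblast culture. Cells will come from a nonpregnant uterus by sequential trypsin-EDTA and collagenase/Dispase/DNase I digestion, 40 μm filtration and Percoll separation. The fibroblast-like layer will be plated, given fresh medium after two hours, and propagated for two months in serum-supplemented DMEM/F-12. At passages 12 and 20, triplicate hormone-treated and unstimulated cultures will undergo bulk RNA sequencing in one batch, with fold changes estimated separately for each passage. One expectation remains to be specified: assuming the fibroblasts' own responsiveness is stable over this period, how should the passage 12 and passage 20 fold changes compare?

Isolation by digestion, sieving and selective attachment was developed largely on human and rodent endometrium. It relies on glands remaining as clumps, stromal cells attaching quickly, and fibroblasts outgrowing epithelium in ordinary serum medium. These properties reflect basic epithelial junctions and mesenchymal behaviour, which the opossum shares.

The relevant risk is that its gland-rich uterus contributes epithelial cells whose share changes between passages, altering bulk fold changes even though the fibroblasts respond identically. Trypsin may release single epithelial cells that pass the filter, but these must then follow the fibroblasts through Percoll, attach within two hours and keep pace through repeated passaging. Primary uterine epithelium generally does this poorly. As a rough illustration, a 5% starting contamination growing half as much per passage falls to about 0.001% by passage 12. Distorting most fold changes would require a substantial and shifting fraction, implying an unusually proliferative epithelial clone. That is possible but unlikely, and keratin and EPCAM reads in the same data would reveal it.

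Culture ageing could also weaken hormone responses, but stable responsiveness is the stated assumption, and sequencing in one batch removes an obvious technical difference.

The passage 12 and passage 20 fold changes should therefore agree within sampling error. Plotted against each other, the log fold changes of well-expressed responsive genes should lie along the identity line, with no systematic attenuation or gain. Weakly expressed genes will scatter more, and borderline significance calls will differ, but both passages should describe the same fibroblast response.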